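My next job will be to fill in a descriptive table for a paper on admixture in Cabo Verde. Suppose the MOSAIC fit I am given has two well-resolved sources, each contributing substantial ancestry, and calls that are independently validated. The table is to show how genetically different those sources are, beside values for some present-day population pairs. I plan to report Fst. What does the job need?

I should first be clear about what this number is meant to support. Source Fst misleads when it is offered as evidence of good local ancestry calls, since it is nearly unrelated to expected accuracy in real human MOSAIC fits. If I were deciding whether to trust the fit, I would want expected accuracy together with Rst, the measure of how differently donor panels relate to the sources.

But my table only describes divergence, and the calls have their own validation. Fst measures exactly what is being asked. Both ancestries are well represented, too, so I will have enough material from each to estimate it.

I will assign segments to their most probable ancestry and count alleles in the two partial genomes. The number of haplotypes will vary along the genome, so I will use each site's own counts in the Weir–Cockerham estimator. Then I will total the numerators, total the denominators, and divide. Using the same SNPs and estimator for the modern pairs will keep the rows comparable. The result goes in the table as plain Fst.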